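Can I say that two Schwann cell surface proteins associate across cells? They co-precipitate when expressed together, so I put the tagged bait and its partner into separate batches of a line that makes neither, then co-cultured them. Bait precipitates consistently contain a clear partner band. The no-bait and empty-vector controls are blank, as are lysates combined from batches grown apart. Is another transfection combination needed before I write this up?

No, go ahead. Splitting the proteins between populations causes trouble when the bait needs partner in its own membrane, which produces a misleading blank. You recovered partner using bait cells that have none, so that requirement is absent in your system.

Quantify partner relative to precipitated bait, and show the inputs and controls. The blank combined lysates argue against binding after extraction. Report that the proteins associate between neighbouring cells under your conditions, while leaving open whether they bind directly or need to do so in nerve.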